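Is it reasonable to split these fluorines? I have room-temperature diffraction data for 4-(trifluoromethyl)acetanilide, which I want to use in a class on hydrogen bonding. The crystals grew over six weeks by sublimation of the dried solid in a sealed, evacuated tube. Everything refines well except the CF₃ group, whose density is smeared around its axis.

Yes. The time to question the group's identity is when a basic salt with NH para to CF₃ has stood for weeks in aqueous ethanol, because CF₃ can then become COOH. In that case, you would first look for a planar carboxyl group and check the mother liquor by mass spectrometry. Your neutral compound sublimed dry under vacuum, without water to hydrolyse it. Treat the smear as ordinary rotation: refine two orientations with distance and displacement restraints, make their occupancies total one, and check that the residual map is flat.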